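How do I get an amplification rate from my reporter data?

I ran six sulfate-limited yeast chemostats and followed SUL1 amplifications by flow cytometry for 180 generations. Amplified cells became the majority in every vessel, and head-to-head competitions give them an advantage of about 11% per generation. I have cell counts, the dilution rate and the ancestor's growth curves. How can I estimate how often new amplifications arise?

Most people would fit Wright–Fisher with a matched effective population size. With selection this strong, expect the right advantage but a rate three to five times too high, with credible intervals that miss the truth. The fit still looks good because the rate absorbs timing errors.

Instead, fit each vessel with a stochastic chemostat simulator covering nutrient-dependent division, washout and mutation from inoculation onward. Alternatively, fit Wright–Fisher to chemostat simulations with known rates, then divide your estimate by the fitted-to-true ratio. Measure that ratio yourself, since the rough factor has had little testing.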